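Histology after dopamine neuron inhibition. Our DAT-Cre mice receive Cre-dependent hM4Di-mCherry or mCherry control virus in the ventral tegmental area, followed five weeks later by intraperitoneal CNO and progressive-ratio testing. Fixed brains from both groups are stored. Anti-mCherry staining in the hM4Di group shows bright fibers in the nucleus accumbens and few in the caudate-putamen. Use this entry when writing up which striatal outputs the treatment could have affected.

1. Take the projection map from the mCherry-only brains. The fusion shows where receptor accumulates, and it can label a narrower territory than free mCherry even after antibody amplification. Systemic CNO acts at cell bodies, so it can reduce output through axons you cannot see. Mapping from the fusion risks overstating specificity.
2. Check that serotype, promoter, titer, volume, coordinates and expression time were comparable, since each can alter the map. If they were not, prepare matched animals or co-express a distinguishable cell-filling reporter with the receptor.
3. Confirm that both groups have similar labeled cell-body populations. Look especially for spread into the substantia nigra, which innervates the dorsal striatum.
4. Stain matched striatal sections together and image them identically, so that processing cannot explain a difference. If free mCherry extends further, treat the whole wider territory as potentially affected, although this does not prove that it was inhibited. If the maps agree, preferential accumbens targeting is supported.
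5. Do not apply a correction factor. The evidence for the mismatch is qualitative, and although trafficking is the likely cause, expression level and injection variability may contribute. Check each construct yourself.
6. To attribute the behavior to accumbens-projecting neurons, inject a retrograde Cre-dependent Flp vector into the accumbens and a Flp-dependent receptor vector into the midbrain, then repeat the task. This restricts which cells express the receptor, though their collaterals remain exposed.
7. Before calling the caudate-putamen spared, measure dopamine release there with and without CNO, because staining does not measure output.
8. If only fusion staining is usable, avoid "projected predominantly to the accumbens." Write: "Receptor labeling was dense in the accumbens and sparse dorsally. Because the fusion may underreport axons and CNO was systemic, dorsal projections may also have been inhibited."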